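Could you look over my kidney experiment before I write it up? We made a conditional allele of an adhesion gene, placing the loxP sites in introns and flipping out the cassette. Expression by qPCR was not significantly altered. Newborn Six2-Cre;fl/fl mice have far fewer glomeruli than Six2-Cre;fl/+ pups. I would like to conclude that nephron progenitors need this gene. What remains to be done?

Using Cre;fl/+ controls is customary, but it mixes up kidney deletion with having two engineered copies everywhere. Even an intronic, cassette-free allele that passes qPCR can make almost no protein without Cre.

Collect Cre-negative fl/fl and wild-type animals. Stain their embryonic kidneys for the protein while progenitors are still present, then count glomeruli at birth alongside your existing groups. Normal staining and counts in these homozygotes support your conclusion. With a partial deficit, credit local deletion only with the additional loss. If they resemble your mutants, report a body-wide hypomorph whose site of action is unresolved.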